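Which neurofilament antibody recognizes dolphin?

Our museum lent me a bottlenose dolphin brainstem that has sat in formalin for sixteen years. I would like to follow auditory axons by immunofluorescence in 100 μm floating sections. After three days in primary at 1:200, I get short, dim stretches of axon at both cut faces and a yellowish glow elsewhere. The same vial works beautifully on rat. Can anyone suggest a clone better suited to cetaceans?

Best answer: Keep your vial for now. Recognizable axons at the faces suggest that it binds dolphin neurofilament. In human brain fixed for years, this pattern often fills in when the primary is renewed, with no retrieval or clearing. That evidence is mostly qualitative and may not carry over to dolphin, so run a pilot.

First reduce the glow by leaving sections in PBS under ultraviolet light for 18–24 hours. Give them 30 minutes in 0.3% Triton X-100 and two more hours with 2% horse serum added.

Now give neighboring sections one, two or three 72-hour incubations, shaking at 4 °C, **with newly diluted 1:200 primary in blocking solution each time**. At your thickness, expect to need three. After washing, use two successive two-hour baths of fresh secondary at room temperature.

Image these and a no-primary control at identical settings, and plot background-subtracted intensity through each stack. A central trough suggests incomplete penetration, while steady fading away from the objective suggests optical loss. Shop for another clone only if three rounds fail.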